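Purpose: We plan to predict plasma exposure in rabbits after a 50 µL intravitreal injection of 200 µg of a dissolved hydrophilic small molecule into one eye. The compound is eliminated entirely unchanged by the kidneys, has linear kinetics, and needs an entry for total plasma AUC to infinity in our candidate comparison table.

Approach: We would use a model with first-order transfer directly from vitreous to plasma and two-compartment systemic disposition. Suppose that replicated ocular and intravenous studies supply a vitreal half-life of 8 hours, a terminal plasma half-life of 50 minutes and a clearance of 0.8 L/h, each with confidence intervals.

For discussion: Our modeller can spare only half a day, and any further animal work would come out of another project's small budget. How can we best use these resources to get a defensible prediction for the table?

With linear kinetics, total plasma AUC to infinity equals the amount reaching the circulation divided by systemic clearance. We know the dose and have a replicated clearance, so the only remaining question is whether the whole dose gets there.

The 8-hour vitreal half-life looks as though it should matter, but a longer stay in the eye adds no plasma exposure. It spreads the same amount over more time, lowering the peak and lengthening the tail. We expect plasma levels to fall with that half-life rather than the intravenous 50 minutes, yet neither number enters the area once clearance is known. The same holds for distribution between our two systemic compartments.

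Direct transfer from vitreous to plasma is a simplification, since a hydrophilic molecule may leave largely through the aqueous humour. That route also drains into blood, so adding it would change only the timing. Metabolism in the eye would reduce the amount arriving, but our compound is eliminated entirely unchanged by the kidneys. A lasting depot is implausible for a dissolved, hydrophilic compound that leaves the vitreous this quickly, and linear kinetics rules out saturated renal elimination. Some reflux at the needle track is possible, but that would be a modest shortfall in delivery, and the table asks about the stated dose.

Dividing 200 µg by 0.8 L/h gives 250 µg·h/L, or 250 ng·h/mL. Its confidence interval follows directly from that of clearance: we divide the dose by the upper clearance limit for the lower bound, and by the lower limit for the upper bound. We can be very confident in this calculation because it rests on mass balance, and the full model would return the same number.

We should enter 250 ng·h/mL with that interval, labelled as a prediction from dose over clearance assuming complete systemic absorption. That takes a few minutes, so we can release the modeller's half day and leave the other project's animal budget alone.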